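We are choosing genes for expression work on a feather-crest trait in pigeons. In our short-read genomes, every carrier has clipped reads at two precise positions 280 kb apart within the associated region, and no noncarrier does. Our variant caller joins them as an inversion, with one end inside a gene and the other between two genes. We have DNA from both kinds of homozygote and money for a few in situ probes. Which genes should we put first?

Hold the probe order until you know which position is altered, because the apparently broken gene may be intact. Reads from DNA absent in the reference can collect on a short repeat elsewhere and get clipped where the resemblance stops. That gives a precise, carrier-only signal, which a caller may join to the real site.

List all clusters in the region, including where mates and supplementary alignments fall, and search both portions of the reads for shared repeats or unmatched sequence. Then run long-range PCR across each site in both homozygotes, priming in clean flanks and allowing for many extra kilobases. Sequence the products with long reads. A site where carriers match the reference is probably unchanged.

If you recover new sequence, polish it with your short reads, insert it into the reference according to its flanks, and remap the birds. Every cluster should vanish, including the distant one. Any survivor suggests misassembly or a second variant.

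Prioritise genes around the verified change. If sequencing confirms the inversion, cover both ends.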